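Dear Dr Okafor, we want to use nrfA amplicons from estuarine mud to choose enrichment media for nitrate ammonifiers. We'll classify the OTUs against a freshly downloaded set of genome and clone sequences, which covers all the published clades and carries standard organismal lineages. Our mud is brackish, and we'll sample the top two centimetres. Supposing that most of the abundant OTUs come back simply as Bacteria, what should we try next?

Most people would blame a stale database, but yours will be new and broad. Notice instead that you are asking a gene to identify its carrier, when close versions of it occur in distant organisms. In such cases the best matches bear conflicting names, and probably cancel one another in the classifier's vote.

One nrfA clade can span several phyla, so an OTU with close relatives in your references may still win no phylum. You could write off a cultivable target as something unknown.

I would relabel before collecting more data. Assign each reference gene copy to a published clade, using a protein tree, and keep the clones that fall within clades. Attach the clade to every rank, beginning with `CladeX_Bacteria`, so that support can gather there even when the phylum is uncertain. Reclassify with a permissive starting cutoff of 50, and check errors on held-out references, because more names needn't mean correct names. Then confirm each target OTU on the tree. Where only the clade is supported, choose a range of media suited to its cultured members.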